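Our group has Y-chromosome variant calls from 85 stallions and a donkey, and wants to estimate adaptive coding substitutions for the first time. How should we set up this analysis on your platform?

I'd set this up as a McDonald-Kreitman analysis pooled across single-copy Y genes, but check the counts first, because horse Y diversity is so low that you may have too few coding polymorphisms for a useful estimate. The steps below apply whichever tools you use.

Start with joint haploid calls against one annotated horse Y reference, retaining invariant sites. If you have only variant positions, return to the BAM files so that missing donkey data aren't mistaken for matches. Exclude pseudoautosomal, ampliconic and repetitive regions, and anything that attracts female reads. Reasonable starting filters are a depth of at least five, no more than twice the sample's Y median, and calls in the donkey and 90% of stallions.

Annotate one transcript per gene with SnpEff or VEP, then count nonsynonymous and synonymous polymorphisms (Pn, Ps) and fixed differences (Dn, Ds). Alpha is 1 minus (Ds × Pn)/(Dn × Ps). With fewer than about ten synonymous polymorphisms, I'd report just the counts and Fisher's exact test. Even with more, the region is one linked block, so bootstrapping genes understates the uncertainty, and an excess of protein changes can reflect inefficient purifying selection.

If counts allow, use the donkey to assign ancestral alleles and report alpha for both 15 to 75% derived frequency and all unfixed variants from 15% up. Without recombination, sweeps drag mildly harmful mutations towards fixation, so dropping high frequencies can inflate alpha, while keeping them can lower it when beneficial mutations compete. Stallion bottlenecks make it hard to tell which applies.

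If counts are sparse, estimate dN/dS in PAML's codeml, adding Y sequences from other equids where available. For a general estimate of adaptation in horses, autosomal genes are much more informative.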